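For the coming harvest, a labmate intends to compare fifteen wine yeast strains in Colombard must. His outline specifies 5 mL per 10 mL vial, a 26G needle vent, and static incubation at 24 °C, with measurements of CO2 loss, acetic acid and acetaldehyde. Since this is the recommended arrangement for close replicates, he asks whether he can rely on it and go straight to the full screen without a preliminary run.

He should check first, because results differ between labs. His starting point is sound: static 5 mL repeats better than shaken 5 mL, while shaken 3 mL repeats worst and hides excessive acetic acid and acetaldehyde behind normal mean curves.

Have him ferment one strain in six static and six shaken (175 rpm) 5 mL vials, comparing means and scatter for all three measurements. Concentrations should not greatly exceed roughly 0.6 g/L acetic acid or 80 mg/L acetaldehyde. If static vials meet that requirement with clearly smaller standard deviations and coefficients of variation, he should proceed as outlined.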